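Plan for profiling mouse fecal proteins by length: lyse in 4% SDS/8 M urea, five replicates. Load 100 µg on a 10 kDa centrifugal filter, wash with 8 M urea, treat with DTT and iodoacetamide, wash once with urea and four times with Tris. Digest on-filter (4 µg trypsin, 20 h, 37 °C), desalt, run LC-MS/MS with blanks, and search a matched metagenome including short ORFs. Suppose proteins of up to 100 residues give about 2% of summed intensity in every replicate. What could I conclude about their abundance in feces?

An ultrafiltration membrane sorts by hydrodynamic size, and its rating refers to folded, globular proteins. In 8 M urea, chains expand considerably. Could the small proteins wash through before digestion? As rough estimates, a folded 10 kDa protein has a radius of 1.7 nm, while an unfolded 100-residue chain is about 3 nm and a 50-residue chain about 2 nm. Most of this size class should therefore be retained, and once Tris replaces the urea, denatured, alkylated proteins tend to deposit on the filter. Losses should mainly affect peptides of a few dozen residues, which would have to carry much of the class's mass to change the picture.

Small proteins are thus a reproducible, minor part of the extracted fecal protein, on the order of 2% by mass. Summed intensity tracks mass only approximately, because peptides differ in detectability. Their share of molecules is higher: if they average 80 residues against 350 for the rest, 2% of the mass corresponds to roughly 8% of protein copies.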